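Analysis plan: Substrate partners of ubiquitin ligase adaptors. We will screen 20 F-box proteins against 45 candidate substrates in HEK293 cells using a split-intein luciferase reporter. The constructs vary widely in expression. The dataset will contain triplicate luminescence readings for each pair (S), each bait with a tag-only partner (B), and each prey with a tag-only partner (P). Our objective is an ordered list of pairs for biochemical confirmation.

The conventional first choice would be to divide S by B × P, since raw signal favors abundant proteins. That assumes background is proportional to the product, whereas it can rise much more slowly. If its log-log slope were two-thirds, for example, division would roughly halve scores with each tenfold increase in the product, exchanging one expression bias for another. Our primary score will therefore use a measured background line.

**Controls.** We will assemble 100 presumed non-interacting pairs covering the candidates' range of B × P, assigning 80 to fitting and 20 to validation. Because our proteins share a pathway, these pairs will include unrelated partners. Negatives, known positives, candidates and all tag-only controls will be measured in the same experiment.

**Calibration.** After averaging replicates, we will fit log S = α + β·log(B × P) in base ten, estimating both coefficients from the 80 negatives. Candidates will be excluded because true interactions could pull the line upward.

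**Scoring.** Pairs will be ranked in descending order of log S − α − β·log(B × P). Zero represents expected background, and one represents ten times background. Hits must exceed the negatives' 95th percentile, corresponding to about 95% specificity.

**Diagnostics.** Negative scores plotted against log(B × P) should form a narrow, level band without curvature. The validation pairs provide the independent test, since fitting removes any linear trend from the others. Candidates beyond the calibrated range will be flagged.

**Comparison.** Support for this correction is limited to one assay setup and may be optimistic. Using known positives and validation negatives, we will compare raw, divided and fitted scores by ROC area and sensitivity at high specificity. If β is near one, division should perform similarly.

**Interpretation.** A cutoff above every negative may miss about half of real interactions. Low scores will not be reported as excluding binding, and priority pairs will be retested in other tag orientations.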